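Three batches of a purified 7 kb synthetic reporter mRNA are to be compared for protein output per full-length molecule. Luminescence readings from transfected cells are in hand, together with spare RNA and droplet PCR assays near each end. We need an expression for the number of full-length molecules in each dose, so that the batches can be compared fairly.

Let droplets receive, on average, L molecules detected at both ends, a detected only at the 5′ end, and b detected only at the 3′ end. Independent Poisson loading gives these negative fractions:

- The 5′-negative fraction is U = exp[−(L + a)].
- The 3′-negative fraction is V = exp[−(L + b)].
- The double-negative fraction is W = exp[−(L + a + b)].

Therefore L = ln[W/(UV)], which removes the coincidences included in a raw double-positive count. Divide L by droplet volume, correct for dilution and multiply by dose volume to obtain the denominator for luminescence.

However, L = sT, where T is the true mean number spanning both assays and s is the probability that both regions are copied and stay together. No Poisson correction recovers s, so the workflow matters most. Making cDNA beforehand with hexamers or oligo(dT) can lose half or more of the linkage on long RNA, inflating output per molecule. Choose one-step RT-ddPCR, which encloses the RNA before copying it.

Even then, s can fall below one, and laboratories obtain conflicting results without a known cause. Check it on RNA whose integrity was established by electrophoresis.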